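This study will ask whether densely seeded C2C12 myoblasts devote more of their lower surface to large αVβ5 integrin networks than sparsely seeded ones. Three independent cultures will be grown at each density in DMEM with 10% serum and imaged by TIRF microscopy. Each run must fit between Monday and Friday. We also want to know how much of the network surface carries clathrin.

We will seed on thin fibrillar collagen I and fix at 72 hours. Networks develop there within three days, while on conventional vitronectin they may take around ten. The timings aren't strictly comparable, but collagen is the better bet for a working week.

Boundaries will follow interconnected αV and stonin1 staining that lacks vinculin, because tracing clathrin would omit about four-fifths of the area. Clathrin coverage will be calculated afterwards, as clathrin-positive area within each boundary divided by the area enclosed. We will compare densities on outlined network area divided by cell footprint.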